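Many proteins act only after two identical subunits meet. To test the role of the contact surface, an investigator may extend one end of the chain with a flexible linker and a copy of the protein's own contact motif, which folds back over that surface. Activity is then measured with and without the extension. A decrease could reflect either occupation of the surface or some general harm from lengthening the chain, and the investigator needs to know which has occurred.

The distinction requires a similar extension that does not bind. The safer choice is a scrambled motif, with identical composition and linker but with the key contact residues out of register.

A substitution known to abolish dimerization is less dependable. In the homodimer it alters both partners, whereas in the extension it alters only one side of a contact sustained by high local concentration. A motif weakened a hundredfold can still occupy most sites, making true blockade resemble an artifact. Using a more strongly associating protein is no sure remedy, because it may bind the extension more strongly as well.

Unfused, native-motif and scrambled proteins are compared at equal concentrations, and the comparison is repeated for every protein form, activator and buffer. Specificity is accepted when the native motif inhibits and the scramble leaves activity unchanged. An inhibitory scramble calls for a second scramble and a linker-only construct.

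These recommendations have a narrow experimental base, so every control must be verified in place. A point mutant that proves inert under the actual conditions remains usable.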